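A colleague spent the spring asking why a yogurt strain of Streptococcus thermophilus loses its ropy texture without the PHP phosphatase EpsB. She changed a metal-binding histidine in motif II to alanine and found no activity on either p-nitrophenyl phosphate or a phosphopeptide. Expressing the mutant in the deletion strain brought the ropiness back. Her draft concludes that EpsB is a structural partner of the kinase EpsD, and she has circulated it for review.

Results like these can arise either from a structural role or from a mutant that fails on artificial substrates while still dephosphorylating its kinase. The frequency of the latter is unknown, and two artificial assays cannot exclude it. She should incubate the mutant with phosphorylated EpsD for two hours and blot for phosphotyrosine relative to total EpsD. Inactivity means matching the no-enzyme control while wild type strips the signal. A motif III arginine mutant is the stronger candidate and belongs alongside. Her conclusion needs rescue by a mutant that passes, with EpsD remaining hyperphosphorylated in cells.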